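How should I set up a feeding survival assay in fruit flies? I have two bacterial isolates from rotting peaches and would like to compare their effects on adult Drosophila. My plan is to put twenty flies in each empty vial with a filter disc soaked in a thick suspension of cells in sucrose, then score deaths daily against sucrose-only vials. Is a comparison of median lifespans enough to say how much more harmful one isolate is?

Give the flies separate water first. If the suspension is their only liquid, lifespan may reflect water restriction along with infection. Your control cannot separate the two, because those flies get clean water in their sugar.

In mosquitoes, water can add a few days with an aggressive strain but more than a week with a weak one. The ranking can therefore be right while the gap is badly understated. The evidence is narrow even there, so use this design to find out whether it holds in flies.

1. Fit vials with two cotton feeders, spaced to prevent wicking. One holds 10% sucrose, with or without bacteria, and the other holds sterile water. Controls get both.
2. Leave water in throughout and change it daily. Refresh all the sugar on one timetable. Don't give exposed flies clean food, which would let them skip the bacteria.
3. From the same batch of flies, set up matching vials without water for both isolates and the control. If you can manage only one set, choose the one with water.
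4. At 24 to 48 hours, plate about six guts per group from spare vials on agar selective for your isolates. Do this in both conditions, since water might cut intake. Aim for at least four positives per exposed group and none in controls. Count again later to catch clearance.
5. For each treatment, take median survival with water minus median survival without. Test the isolate-by-water interaction in a survival model that accounts for vial and batch.

If exposed flies still die early with water available, thirst alone is unlikely to be responsible. If water extends life without changing gut counts, suspect water stress. If counts drop too, the flies may have swallowed less or cleared more. Show the two conditions separately.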